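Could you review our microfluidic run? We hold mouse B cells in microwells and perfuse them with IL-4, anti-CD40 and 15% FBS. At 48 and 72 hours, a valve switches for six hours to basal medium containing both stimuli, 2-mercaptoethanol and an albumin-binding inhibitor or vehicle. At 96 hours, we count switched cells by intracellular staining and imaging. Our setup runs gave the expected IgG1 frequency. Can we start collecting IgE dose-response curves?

First add corticosterone to the basal reservoirs, starting at 100 ng/mL, or about 290 nM. Switching the valve flushes away serum glucocorticoids, which act directly on B cells to encourage IgE switching. Your setup runs could not reveal this because IgG1 is largely unaffected. Pure steroid suits your inhibitor better than B-27, which contains albumin.

Calibrate on the chip, since the starting dose is not optimized and device materials can absorb steroids. Load cells from each mouse into lanes receiving serum throughout, basal pulses alone, or basal pulses with a range of corticosterone doses. Give every lane identical valve changes, flow and solvent.

Before fixation, remove captured IgE with one minute of 0.1% trypsin and quench with cold serum. Score both isotypes. Divide the IgE gained through supplementation by the IgE lost through unsupplemented pulses, and select the dose closest to one.

Then collect your curves with that concentration in every inhibitor and vehicle reservoir. If mechanism matters, retain steroid-free lanes, because your inhibitor might block the steroid's own contribution.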